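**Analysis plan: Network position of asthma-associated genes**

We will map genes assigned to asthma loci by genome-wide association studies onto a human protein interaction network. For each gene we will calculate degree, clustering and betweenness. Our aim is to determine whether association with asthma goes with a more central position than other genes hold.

Functional composition explains part of the network gap between random genes and broad human Mendelian or cancer sets, where matching narrows most gaps and can reverse one, though many persist. Association study sets are untested, so we will allow for the same confounding.

We will generate 1,000 random and 1,000 function-matched non-disease sets of our list's size. Matching will accept single-gene swaps that lower the summed squared difference in Gene Ontology process counts, until zero or 100,000 steps. We will report empirical p-values at each quartile under both controls and base asthma claims on the matched comparison.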